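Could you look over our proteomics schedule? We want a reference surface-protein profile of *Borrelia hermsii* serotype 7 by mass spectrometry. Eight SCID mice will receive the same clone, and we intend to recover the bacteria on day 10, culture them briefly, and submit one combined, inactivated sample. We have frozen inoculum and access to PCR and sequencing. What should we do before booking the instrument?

Move the collection earlier, and keep each animal's material separate. By day 10, you should expect most cultures to contain switched variants along with serotype 7, so your profile could combine several serotypes. SCID mice lack the antibodies that would remove the founder, but the gene conversion that changes Vmp needs no antibodies. Multiplying the switching rate by the generations elapsed suggests a few percent of variants at most, and that estimate is an unreliable guide to purity.

1. Type your frozen inoculum and reserve DNA for every later comparison.

2. Type serial samples in a pilot, then choose the earliest day that supplies enough protein. Try day 3 first. Its support comes from immunocompetent mice, so it still needs checking in yours. Keep outgrowth short, because switching continues in medium.

3. Amplify the vmp expression locus from every culture. Run intact and digested products next to the reference. After excluding partial digestion, suspect a mixture if there are added bands or if the fragment lengths total more than the amplicon.

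4. Read the chromatograms yourself, since a mixed sample can still match serotype 7 best. Follow up superimposed peaks by deep sequencing or by cloning the amplicon. With n clones, your chance of catching a variant at fraction f is 1 − (1 − f)^n, so you need about 60 for a 95 percent chance at 5 percent abundance.

5. Combine only cultures that meet a purity limit set beforehand, and verify the Vmp by immunoblot. If too few qualify, collect sooner, or reclone by limiting dilution and type again. Bacteria expanded entirely in medium need the same checks. If a spectrum of the Vmp alone would do, use recombinant protein.

The timing advice rests on narrow evidence and may shift with strain, serotype or dose, so book the instrument after the pilot.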